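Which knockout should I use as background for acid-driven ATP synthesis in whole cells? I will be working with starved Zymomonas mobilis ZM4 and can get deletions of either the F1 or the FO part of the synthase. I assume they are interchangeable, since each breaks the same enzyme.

Best answer: They behave differently, and by default you should subtract neither. The F1 deletion shows no ATP rise after acid, but its fold rise is also weak after glucose, which supplies ATP without the synthase. The FO deletion has a roughly wild-type fold rise after glucose and a clear, though reduced, rise after acid.

Starve both alongside wild type for three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate. Give one portion of each acid and another 5 mM glucose. Compare absolute ATP per biomass before and after glucose. A smaller increase to a lower level marks an impaired blank, although a normal increase doesn't validate one.

Follow-up: Why is the F1 mutant's glucose response weak?

Reply: Protons might leak through unpartnered FO, acidifying the cytoplasm and disabling enzymes. Or the mutant might keep more ATP through starvation, shrinking its fold change. Neither explanation is established, and you needn't choose between them to proceed. Present all three traces, and describe the rise that vanishes without F1 as consistent with synthase activity.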